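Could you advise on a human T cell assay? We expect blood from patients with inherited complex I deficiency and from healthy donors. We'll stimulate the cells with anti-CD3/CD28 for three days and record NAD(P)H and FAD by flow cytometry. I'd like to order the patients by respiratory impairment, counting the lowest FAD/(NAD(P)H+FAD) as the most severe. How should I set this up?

Establish which way the ratio moves before ordering anyone. Your scale assumes that an inherited defect resembles acute inhibition, where NAD(P)H rises and the ratio falls. A chronic defect can do the opposite in activated mouse B cells, though laboratories report differing results, and that is reason to check your human T cells.

Prepare resting and stimulated cells from patients and healthy donors, and compare matching surface-marker subsets. Equilibrate them for 45–60 minutes in glucose-free medium at 37 °C and 5% CO2. Record both signals in live, scatter-matched cells before and after oligomycin, starting with 10 µM. Read separate aliquots with 10 mM glucose to see how the medium affects the gap.

If stimulated healthy cells show no NAD(P)H rise, check dose, activation and viability. If both groups respond, don't infer impairment from ratios alone. If only healthy cells respond and patient ratios start higher, suspect that your scale points the wrong way. Report both fluorescence signals, and use oxygen consumption to anchor the severity ranking.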